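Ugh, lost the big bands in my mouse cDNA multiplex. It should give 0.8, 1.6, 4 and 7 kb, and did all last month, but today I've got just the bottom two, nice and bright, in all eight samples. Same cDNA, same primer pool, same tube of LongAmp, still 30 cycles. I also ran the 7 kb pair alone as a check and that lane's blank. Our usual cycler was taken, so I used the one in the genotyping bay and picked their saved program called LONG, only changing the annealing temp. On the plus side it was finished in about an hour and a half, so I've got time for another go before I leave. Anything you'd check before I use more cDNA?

Check the extension time in LONG, because it's almost certainly too short. LongAmp needs about 50 seconds per kb, so 7 kb takes six minutes per cycle, or three hours of extension alone. A 90 minute run allows roughly two minutes, which fits losing just the 4 and 7 kb bands.

- Copy your usual program, or set extension to six minutes at 65 °C with a ten-minute final extension.
- Check the denaturation too (94 °C for 15–30 seconds), and save it under your own name.
- Include the 7 kb pair alone again.

Your cDNA is probably fine, so I'd rerun all eight. Allow about four hours, with a 10 °C hold so you can go home. If LONG already had six minutes, check its cycle count and test one sample on your usual machine.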